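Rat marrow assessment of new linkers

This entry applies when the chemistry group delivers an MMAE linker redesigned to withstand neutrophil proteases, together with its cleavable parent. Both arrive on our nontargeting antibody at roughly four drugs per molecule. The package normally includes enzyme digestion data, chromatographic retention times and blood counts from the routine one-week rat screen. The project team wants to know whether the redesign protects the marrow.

Counts from the routine screen appear chiefly to record uptake driven by hydrophobicity. Protease-related damage seems to develop over weeks, so one injection can miss it.

1. Check that hydrophobicity, nonspecific plasma binding and antibody exposure match, because a mismatch could imitate protection.
2. Treat five or six rats per group with vehicle or 10 mg/kg of conjugate intravenously on days 1, 8, 15 and 22. Continue even when early counts are normal, because the injury needs time to accumulate.
3. Obtain neutrophil and reticulocyte counts predose on days 8 and 22, and again on day 29. Judge the redesign on the late samples, since delayed separation is what points to cleavage.
4. Grade both myeloid and erythroid cellularity in sternum and femur on day 29 to confirm that the loss lies in the marrow.
5. Revisit binding and clearance after a large early difference, which suggests poor matching. Lower the dose if both groups are severely depleted, since that hides any protection.

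This timing is provisional and thinly supported, so plot each new pair's counts over time to check it.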